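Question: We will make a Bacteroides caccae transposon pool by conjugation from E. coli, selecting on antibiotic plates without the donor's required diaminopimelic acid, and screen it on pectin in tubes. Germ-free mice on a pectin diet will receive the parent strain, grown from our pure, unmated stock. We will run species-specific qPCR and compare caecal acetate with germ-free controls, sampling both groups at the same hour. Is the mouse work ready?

Best answer: People will ask about daily swings in fermentation, but your matched sampling time covers those. What caught my eye was a project combining a live delivery strain with animals that offer it no competition. A conjugation donor can survive that selection, be scraped up with the mutants and settle in germ-free mice. Recipient qPCR would not show it, and its acetate could be counted as the recipient's.

For that to happen, material descended from the mating has to enter the animals. Yours stays in tubes. The mice get a pure parent culture that has never met the donor, so there is no route for carryover.

Run the experiment with your usual gnotobiotic practice, confirm colonisation by the planned qPCR, and read an acetate difference as an effect of B. caccae colonisation.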